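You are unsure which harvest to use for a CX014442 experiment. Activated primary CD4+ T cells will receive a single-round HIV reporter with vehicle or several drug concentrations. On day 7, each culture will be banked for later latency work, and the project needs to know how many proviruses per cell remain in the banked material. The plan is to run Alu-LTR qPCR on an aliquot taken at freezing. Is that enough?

Harvest timing causes trouble when a late count in these cells is read as the amount of integration that first took place. Without drug, copies fall sharply between days 3 and 7, while with CX014442 above its IC50 they remain stable. The shrinking reference makes inhibition look weaker, so a study of initial integration needs a day 3 measurement with a day 7 repeat.

Your project asks what remains at banking. Any copies lost or gained before then belong in that answer, whatever the reason for the change. The planned sample is the right one, and you can process it in the usual way.

1. Mix each day 7 culture and take the aliquot from the suspension being frozen, so that it represents the banked cells. Sample replicate cultures for vehicle and every concentration.
2. Extract genomic DNA from all aliquots by the same procedure, and include uninfected cells from the same donor.
3. Run nested Alu-LTR qPCR against an integration standard. Include reactions without Alu primers to estimate background, including signal from unintegrated DNA.
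4. Measure CCR5 in the same extracts. A diploid cell carries two copies, so divide the CCR5 count by two to obtain cell equivalents.
5. Subtract background from the Alu-LTR copy estimate and divide by cell equivalents for the same amount of DNA. Report samples that cannot be distinguished from background as below the detection limit.
6. Give the mean and spread for each condition. To compare conditions, divide each treated mean by the vehicle mean, and describe the result as relative proviral load on day 7.

A treated culture whose count lies close to vehicle is no reason to reject the run, because the two may well hold similar numbers of proviruses by then. Keep the single harvest, and record its values with the banked vials.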